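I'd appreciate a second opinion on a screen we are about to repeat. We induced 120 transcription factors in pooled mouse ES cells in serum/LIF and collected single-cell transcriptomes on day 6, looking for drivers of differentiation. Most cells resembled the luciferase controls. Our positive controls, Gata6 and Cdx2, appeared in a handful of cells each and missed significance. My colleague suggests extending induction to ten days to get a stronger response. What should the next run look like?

Shorten the induction to about 24 hours. Strong drivers act within the first day despite LIF, and the cells carrying them are then outgrown as their division slows and their death rate climbs. Scarce positive controls fit that explanation, and ten days would deepen the loss.

First check that both constructs were well represented before induction. Then run a small pilot, since the evidence for this schedule comes from a single cell background. Grow Gata6, Cdx2, two weak factors, and luciferase in separate wells. At 12, 24, 48, and 72 hours after induction, count live and dead cells and assay pluripotency and lineage markers. Harvest the new pool at the first point where the markers clearly respond. Expect emerging lineage programs at that stage, as mature cell types take longer.

An optional collection near 72 hours can reveal slower drivers. Depleting SSEA-1-positive cells from it might enrich responders, but this is unproven, so keep unsorted controls. Early hits stay on your list whatever the later sample shows, and any whose numbers collapse deserve individual follow-up.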